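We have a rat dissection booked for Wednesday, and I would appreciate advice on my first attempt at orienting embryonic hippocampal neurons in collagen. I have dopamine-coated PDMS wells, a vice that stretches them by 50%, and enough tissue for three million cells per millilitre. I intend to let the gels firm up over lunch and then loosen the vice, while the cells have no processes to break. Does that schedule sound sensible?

Loosen the vice before lunch, about five minutes after filling the wells at room temperature. Fibrils should be just forming in a still runny mixture. Then allow half an hour at 37 °C before feeding.

Having no processes does not protect neurons from a firm gel's compression. They can look alive two hours afterwards and mostly be dead three days later. Released early, your 50% stretch should align the collagen and keep them healthy. Batches gel at different speeds, so rehearse with labelled collagen, and assess survival on Saturday against an unstretched well.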